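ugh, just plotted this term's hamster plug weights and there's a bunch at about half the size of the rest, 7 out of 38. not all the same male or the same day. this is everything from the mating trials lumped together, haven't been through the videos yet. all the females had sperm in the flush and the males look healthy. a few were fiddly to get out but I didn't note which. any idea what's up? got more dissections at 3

My bet is that you've lumped together different mating histories. Hamsters ejaculate repeatedly, so the small plugs could come from females that got fewer ejaculations, or from males running low after a recent mating. Sperm in the flush won't distinguish those. Next likeliest is that you only got part of the plug, because it tore on removal or was dislodged by further mounting.

Before 3, check the log for those seven: the male's days of rest, one male or two, time paired and time to dissection. If you kept the plugs, compare them with a few big ones under the scope. Small but complete suggests less was deposited, while a torn face or missing end suggests loss.

This afternoon, slit the vagina lengthwise and photograph each plug in place before lifting it out. Check the cervix and bedding for leftovers, blot consistently and weigh straight away. Note whether it was intact, fiddly or layered, since the big ones could be several deposits stuck together.

Afterwards, watch the videos for the seven and seven normal ones, counting ejaculations and any intromissions after the last. If that or the log explains it, score the rest and analyse by mating history, then standardise ejaculation number and rest males for about a week next time. If nothing does, keep the seven in and check whether they change your conclusions.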